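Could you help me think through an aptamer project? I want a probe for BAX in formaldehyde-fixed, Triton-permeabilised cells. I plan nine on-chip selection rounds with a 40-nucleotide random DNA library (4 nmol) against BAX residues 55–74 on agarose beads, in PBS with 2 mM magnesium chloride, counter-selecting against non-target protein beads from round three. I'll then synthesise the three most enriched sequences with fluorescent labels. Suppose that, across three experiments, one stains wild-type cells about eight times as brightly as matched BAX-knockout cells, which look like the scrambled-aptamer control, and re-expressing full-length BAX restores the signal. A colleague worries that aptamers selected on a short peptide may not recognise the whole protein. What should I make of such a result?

An aptamer recognises the shape and chemistry of a small surface. Selection on a peptide therefore yields a useful probe only if that segment is accessible, in a similar form, in the protein you want to stain. Residues 55–74 span much of BAX's BH3 region, which is partly buried in the inactive protein, so your colleague's concern is reasonable before testing.

Your result would answer it, though. If the aptamer could not recognise whole BAX, wild-type and knockout cells would stain alike. Instead, you have a reproducible eightfold difference, knockout staining at the scrambled-control level, and recovery with full-length BAX. Nonspecific DNA sticking or binding to an unrelated protein would not readily explain that pattern. Fixation and Triton may help expose the segment, but those are exactly the conditions in which you want the probe to work.

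You would have good evidence that this aptamer specifically detects full-length BAX in fixed, permeabilised cells. Take that sequence forward as your probe, using the same staining conditions.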